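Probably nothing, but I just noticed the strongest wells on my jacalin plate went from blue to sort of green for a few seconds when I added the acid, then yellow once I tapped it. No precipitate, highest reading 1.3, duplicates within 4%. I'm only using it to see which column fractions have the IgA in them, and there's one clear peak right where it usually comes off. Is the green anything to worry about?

No, that's normal for TMB. Acid turns the blue product yellow, and until it has mixed through the well you see both colours together, which looks green. It shows most in the strongest wells because they have the most blue to convert.

A top reading of 1.3, tight duplicates and no precipitate all say the plate is fine, so go ahead and pool your IgA peak as usual. Next time, just tap the plate or shake it for five to ten seconds after adding the acid, so every well is evenly yellow before you read it.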